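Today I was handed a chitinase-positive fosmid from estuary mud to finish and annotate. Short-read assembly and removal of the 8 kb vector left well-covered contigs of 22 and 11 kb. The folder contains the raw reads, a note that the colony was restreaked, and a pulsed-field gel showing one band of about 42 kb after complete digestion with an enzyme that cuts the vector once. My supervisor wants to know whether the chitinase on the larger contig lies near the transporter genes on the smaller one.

Two contigs can mean two independently cloned fragments when a circle contains two copies of the vector. Short reads collapse those copies, and the combined insert length can look perfectly normal. That arrangement would have been cut twice in this digest, however, giving bands near 30 and 19 kb. The gel has a single band near 42 kb, which agrees with 33 kb of contigs, one backbone and perhaps a little missing sequence. I can treat this as one interrupted insert and close it in the usual way.

1. I will map the untrimmed reads to find the end of each contig that adjoins vector. Those are the outer ends of the insert, so they set the order and orientation. The remaining ends face the gap.

2. I will inspect the inner ends for a repeat or a local fall in coverage, since either could have stopped the assembler and could affect where I place primers.

3. I will design one primer in unique sequence a few hundred bases from each inner end, pointing toward the gap. Subtraction suggests about 1 kb is missing, but sizing such a large band is imprecise, so I will allow extension time for several kilobases.

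4. I will amplify from the purified fosmid, include a control without template, and Sanger sequence the product from both sides, adding walking primers if necessary.

5. I will merge the product with both contigs, map the short reads back to check the join, and compare the finished length with the gel.

6. I will annotate the insert as one genomic fragment and assign its taxonomy as a whole, flagging any genes cut short at the vector boundaries.

I can already tell my supervisor that the chitinase and transporter genes share an insert. Closing the gap will supply the exact distance between them.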